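Catalase is added to honey to find how much of its antibacterial action comes from peroxide. The enzyme destroys peroxide, but can also weaken another antibacterial ingredient, methylglyoxal, so peroxide gets credit for both.

Ivermectin silences mouse neurons engineered to respond to it. At high doses it also keeps control mice awake, so the silenced neurons can look falsely necessary for sleep. Each treatment does two things that are recorded as one.

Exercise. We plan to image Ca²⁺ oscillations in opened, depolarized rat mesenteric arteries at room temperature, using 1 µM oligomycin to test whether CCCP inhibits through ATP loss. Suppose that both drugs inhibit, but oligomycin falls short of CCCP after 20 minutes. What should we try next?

Solution. Before raising the dose, notice that one drug's whole effect is being used to measure one process. Any second action in the same direction enlarges the estimate. Oligomycin is our catalase or ivermectin: blocking ATP synthase keeps the respiratory chain reduced and can raise reactive oxygen species (ROS), which themselves suppress oscillations. Even its partial effect may overstate ATP's role.

Laboratories differ on this, so check it. Run vehicle, oligomycin and 1 µM CCCP, each with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Measure total ROS and superoxide. Relief of oligomycin's inhibition alone implicates ROS there, with CCCP probably acting through mitochondrial depolarization. If inhibition remains, confirm that the ROS rise was prevented, and measure ATP before blaming its loss.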